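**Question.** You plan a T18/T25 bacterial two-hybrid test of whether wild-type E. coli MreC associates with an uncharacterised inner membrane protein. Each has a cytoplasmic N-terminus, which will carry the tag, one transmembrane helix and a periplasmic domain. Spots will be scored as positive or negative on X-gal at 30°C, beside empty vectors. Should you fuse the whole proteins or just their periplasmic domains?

**Model answer.** Tags stranded outside the cytoplasm are the usual fear, but both tagged ends here face inward.

Colony colour is an amplified outcome, and such outcomes can stay maximal while their input falls. Filtration that removes most of an oyster virus can leave mortality unchanged, probably because the remaining dose is ample. Likewise, full-length MreC fusions can stay blue despite mutations that weaken self-interaction, which is why such mutants are compared as anchorless domains.

That error requires a weakened interaction to be judged against a normal one. Here there are no mutants and no strengths to compare. The aim is detection, for which native topology is well suited, and trimming could discard a contact between the helices.

Fuse T18 and T25 to the full-length proteins, spot them overnight, and take colour clearly above the empty vectors as evidence of association.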